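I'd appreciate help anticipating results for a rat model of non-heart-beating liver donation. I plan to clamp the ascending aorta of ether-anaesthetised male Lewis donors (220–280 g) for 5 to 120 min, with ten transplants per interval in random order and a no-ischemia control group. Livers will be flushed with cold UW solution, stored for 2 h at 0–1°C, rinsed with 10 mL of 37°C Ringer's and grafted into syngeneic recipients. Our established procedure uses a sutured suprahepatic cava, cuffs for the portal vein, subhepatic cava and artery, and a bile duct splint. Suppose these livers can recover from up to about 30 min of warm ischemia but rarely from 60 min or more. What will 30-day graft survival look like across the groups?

Let's start at the clamp. Closing the ascending aorta stops both hepatic arterial flow and the gut circulation that feeds the portal vein, so we can treat clamp time as a good measure of warm ischemia. The liver runs down its ATP, we slow the damage with cold UW, and the accumulated injury shows itself at reperfusion. Because the recipient depends entirely on the graft, a liver that cannot recover means an early death.

Could the later steps add enough injury to move the threshold? Two hours in UW is well within what a rat liver tolerates. The warm rinse is brief and clears potassium-rich preservation solution before reperfusion, so it would only add meaningful ischemia if a long delay followed. We also restore arterial flow and use syngeneic animals, which limits ischemic biliary damage and removes rejection. With an established operation, we should see only occasional technical losses, and the controls will show us that rate.

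We should also consider stagnant blood, since no heparin is mentioned and cold UW is viscous. Patchy washout could worsen the injury, but it would have to leave large regions unperfused to defeat otherwise recoverable grafts. That is most plausible after long intervals, where we already expect failure. It may affect the borderline groups, but it is unlikely to change the overall pattern.

So we should draw a high plateau followed by a steep fall. As rough estimates, we expect nine or ten survivors out of ten in the controls and shortest intervals, and about seven to ten through 30 minutes. A 45-minute group would probably have intermediate survival. At 60 minutes we expect zero to two survivors, and at 90–120 minutes essentially none. Most deaths should come from primary graft failure in the first few days, so rats surviving the first week should usually reach day 30.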